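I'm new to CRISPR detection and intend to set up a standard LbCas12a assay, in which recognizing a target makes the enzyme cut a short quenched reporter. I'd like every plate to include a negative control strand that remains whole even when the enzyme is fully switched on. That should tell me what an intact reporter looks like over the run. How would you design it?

Most people would first order the reporter with 2′-O-methyl or phosphorothioate at every position, since both are familiar defenses against nucleases. Against activated LbCas12a they are only partial defenses. The strand still gets cut, and your supposedly intact baseline creeps upward.

Design it with locked nucleic acid (LNA) from end to end instead, matching your reporter's length and labels. In vitro, a short strand built this way shows no detectable cutting over hours of fluorescence readings, or overnight on a gel, at 37 °C. The reason for LNA's advantage remains unsettled. Resist mixing in DNA to save money: good mixed patterns leak slightly, and poor ones lose half or more of the strand in around two hours.

Experience with these chemistries differs among labs, so begin with four conditions: LNA with target, LNA without, plain DNA with target and plain DNA without. Read them for longer than your assay will last. When target lifts only the plain DNA, adopt the LNA strand as the control on every plate.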